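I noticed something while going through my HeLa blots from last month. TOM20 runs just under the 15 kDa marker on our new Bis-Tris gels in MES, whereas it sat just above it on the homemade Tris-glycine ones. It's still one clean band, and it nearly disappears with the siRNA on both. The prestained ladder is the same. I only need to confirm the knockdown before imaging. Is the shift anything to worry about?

No, that shift is normal. A single clean band that nearly disappears with the siRNA in both gel systems is convincingly TOM20, so you can go ahead with the imaging.

Prestained markers carry dyes that alter their mobility, and their apparent sizes depend on the gel's pH and running buffer. Small proteins also migrate a little differently in Bis-Tris with MES than in Tris-glycine. TOM20 is about 16 kDa, so a slight change in either can put it on the other side of the 15 kDa marker. Your ladder's manufacturer probably lists apparent sizes for each buffer system, and you should use the MES values when labelling the new blots.

To document the knockdown, compare control and siRNA lanes on the same blot, using an unsaturated exposure and normalising to total protein or your usual loading control. Your existing blots will do if they allow that.

A few things will help with the imaging itself:

- Keep the siRNA concentration, cell density and time after transfection the same as for the blots. If you're doing a fresh transfection, seed a spare well for lysate so that you can confirm the knockdown in that batch.
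- Use an independent mitochondrial marker, such as HSP60 or ATP5A, because TOM20 staining will no longer outline the network reliably. MitoTracker also works, but uptake of most versions depends on membrane potential.
- If you have a free channel and your antibody works for immunofluorescence, stain for TOM20 as well. The blot gives a population average, and the faint remaining band may come from a few untransfected cells that you'll want to recognise.
- Set the exposure on the non-targeting control and keep it fixed across conditions, so that intensities are comparable.

For future blots, I'd stay with Bis-Tris and MES, which resolves this size range well, and use a 0.2 µm membrane to retain small proteins.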